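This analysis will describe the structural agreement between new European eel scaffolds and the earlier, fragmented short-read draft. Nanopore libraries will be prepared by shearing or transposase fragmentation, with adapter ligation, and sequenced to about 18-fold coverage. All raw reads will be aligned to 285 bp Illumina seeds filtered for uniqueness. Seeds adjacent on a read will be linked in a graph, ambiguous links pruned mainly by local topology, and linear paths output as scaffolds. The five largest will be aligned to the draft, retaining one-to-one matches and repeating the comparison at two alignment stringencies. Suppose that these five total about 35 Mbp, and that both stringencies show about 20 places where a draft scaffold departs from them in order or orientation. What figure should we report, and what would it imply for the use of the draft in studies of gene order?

A misleading result would most plausibly arise from false joins in the new scaffolds, since changing alignment stringency tests the matching but leaves both assemblies untouched. Ligation can create chimeric reads, and pruning can select a wrong branch. However, each chimera usually creates a private junction between distant seeds, whereas true neighbours at 18-fold coverage are linked repeatedly and consistently. Such isolated shortcuts are what local topology detects well. Residual repeats could cause occasional misjoins, but unique seeds limit this. Overturning the interpretation would require roughly ten surviving errors in just five scaffolds. That is less likely than errors in a short-read draft, where small contigs are readily misplaced or inverted, particularly when the discrepancies are local.

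Sampling is a separate limit. These scaffolds cover only about 4% of the genome and probably favour easily assembled regions. Discrepancies also become visible only within draft scaffolds, so the count supports a regional rate better than a genome-wide total.

The figure to report is about 20 order or orientation discrepancies in 35 Mbp, roughly 0.6 per Mbp or one per 1.75 Mbp, stable at both stringencies. Most probably reflect draft scaffolding errors, although assigning any individual case requires inspection of the reads spanning it. The assemblies broadly agree, and the draft remains useful for most short-range gene neighbourhoods. Its fragmentation limits long-range synteny, and any apparent rearrangement should be checked against the long reads before being treated as biological.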